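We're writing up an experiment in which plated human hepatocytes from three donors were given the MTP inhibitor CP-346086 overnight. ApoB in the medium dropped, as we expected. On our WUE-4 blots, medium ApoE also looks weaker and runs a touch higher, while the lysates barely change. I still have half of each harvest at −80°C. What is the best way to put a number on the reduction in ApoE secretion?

First establish whether ApoE fell at all. Blocking MTP can increase its sialylation, which both slows the band and weakens WUE-4 detection.

Thaw the media and SDS-free lysates from both arms. Incubate equal portions with and without broad-specificity neuraminidase (37°C, one hour), then blot them in neighboring lanes, avoiding saturation. The upper bands should collapse, and longer digestion should add nothing.

Your number is the inhibitor-to-vehicle ratio from the digested medium lanes. If the decrease disappears there, it was a detection effect. Whatever decrease survives reflects less ApoE accumulating in the medium.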